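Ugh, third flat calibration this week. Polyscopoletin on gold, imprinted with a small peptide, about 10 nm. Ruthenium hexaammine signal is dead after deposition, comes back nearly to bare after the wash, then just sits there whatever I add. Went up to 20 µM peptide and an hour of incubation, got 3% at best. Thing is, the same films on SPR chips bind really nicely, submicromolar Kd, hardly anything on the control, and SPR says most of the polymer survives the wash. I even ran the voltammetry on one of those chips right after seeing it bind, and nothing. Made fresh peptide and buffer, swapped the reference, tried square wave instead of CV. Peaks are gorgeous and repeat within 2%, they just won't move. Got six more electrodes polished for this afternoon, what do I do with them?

Use them to try ferri/ferrocyanide, because the marker is the likeliest problem. Your SPR shows the film binds, but binding only lowers the current if the washed film still hinders the marker. A film this thin can block ruthenium hexaammine after deposition and barely hinder it after washing. Ferricyanide probably needs a closer approach to react, and any negative charge on the film repels it. That may not be enough on polyscopoletin, so check before coating all six.

- First, try an existing washed film in 5 mM ferri/ferrocyanide, before and after 5 µM peptide. You want a starting peak clearly below bare, even if it's uglier. Add impedance if you can, and keep exposures short to spare the gold.
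- Make three imprinted and non-imprinted pairs. If that test worked, keep your usual wash for all three. If ferri/ferrocyanide also read nearly bare, give one pair your usual wash, one a quarter of the time, and one a tenfold dilution.
- Read all six with both markers, then with ferri/ferrocyanide after a buffer blank and after 30 minutes in peptide. Look for partial recovery on the imprinted film, and a fractional drop with peptide well beyond both the control's and your 2% repeatability.

If the usual wash reopens the control to ferri/ferrocyanide too, it's making the polymer itself leaky. If all three washes do, try more deposition cycles or pulses next. Should a tighter film still not respond, switch to competition with a redox-labelled peptide, which doesn't depend on blocking. Hold off on another full calibration until that single concentration moves the signal.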